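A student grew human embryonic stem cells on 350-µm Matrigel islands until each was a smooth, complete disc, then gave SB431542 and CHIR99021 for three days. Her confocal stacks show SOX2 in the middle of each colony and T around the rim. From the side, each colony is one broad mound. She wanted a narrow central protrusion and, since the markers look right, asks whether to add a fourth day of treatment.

These images arise from two separable processes. Confinement gives a colony an edge and an interior, which induction usually turns into T-positive and SOX2-positive zones even in crowded cultures. Shape also depends on density when induction begins: islands with room left tend to protrude, while full ones mostly become domes. Crowding may upset the balance between outward migration and central tension, although that is unproven.

Since both shapes carry the same markers, her staining cannot show that the culture is on course. Her complete starting discs point to late induction, so the thing to change is the start of treatment.

She should reseed fewer cells as aggregates, feed the next morning and inspect that afternoon. When most islands are at least about half covered but still show bare matrix, she should give 10 µM SB431542 and 3 µM CHIR99021, refreshed daily for three days. Success is a localized rise above a flat base in side view. The density evidence is largely qualitative, so she should compare roughly 50%, 70% and 90% coverage with full islands in her line.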